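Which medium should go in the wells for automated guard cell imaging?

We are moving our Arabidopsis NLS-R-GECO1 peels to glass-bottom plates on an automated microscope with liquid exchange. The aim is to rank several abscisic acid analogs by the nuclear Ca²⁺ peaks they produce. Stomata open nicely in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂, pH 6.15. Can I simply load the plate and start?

Most people would image straight in that medium, but then inactive analogs could score as hits. Its 20 µM CaCl₂ can produce nuclear peaks by itself, high potassium notwithstanding.

Open the stomata as you do now. Just before imaging each well, wash it thoroughly into the same medium minus CaCl₂, record five baseline minutes, and deliver the analog in that medium too. Washing well by well avoids prolonged calcium deprivation.

This hasn't been widely tested, so run full-duration solvent controls in both media, and check that abscisic acid itself still gives peaks.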